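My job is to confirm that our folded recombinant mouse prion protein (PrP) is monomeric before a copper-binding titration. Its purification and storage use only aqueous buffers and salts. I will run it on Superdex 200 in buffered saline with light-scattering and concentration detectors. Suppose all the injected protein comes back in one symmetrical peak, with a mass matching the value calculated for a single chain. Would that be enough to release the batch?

I should accept that result as monomer and release the batch.

The PrP samples that call for suspicion are detergent-treated, protease-resistant particles from rodent brain late in disease. Some are held back on a column run without detergent and appear near albumin even though they are large, while micelles add a scattering peak of their own. Not every lab sees the same behavior, so I would check such an extract with a velocity gradient and a detergent blank.

This protein has never been exposed to detergent, so there are no micelles to supply the signal. Complete recovery would mean that no appreciable population of aggregates had stayed on the resin. The scattering mass would therefore belong to the protein, and it would not depend on elution position.

The usual routine is enough. I will equilibrate to steady baselines, enter the correct extinction coefficient, integrate the peak for recovery, and confirm that the mass is level across it. If the run looks as supposed, I will record "monomeric" and start the copper titration.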